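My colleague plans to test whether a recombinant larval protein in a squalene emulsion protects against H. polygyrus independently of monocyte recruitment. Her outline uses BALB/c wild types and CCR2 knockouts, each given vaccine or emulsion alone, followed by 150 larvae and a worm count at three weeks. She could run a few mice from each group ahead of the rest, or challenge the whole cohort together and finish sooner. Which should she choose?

Run the few mice first, and use them to see which groups survive. On C57BL/6, adjuvant-only CCR2 knockouts given 200 larvae bleed into the intestine and die or need culling on days 7–9, although those vaccinated with adult secretions in alum live. Her background, dose and vaccine differ, so she needs to check both outcomes. Starting everyone together could cost her the knockout baseline, and with it the interaction test.

House the advance knockouts with wild-type littermates, use the planned 150 larvae and set humane endpoints. Observe for fourteen days, most intensively from the sixth to the tenth.

Healthy animals throughout would justify her four groups, with continued monitoring. Illness confined to emulsion-only knockouts would make the two vaccinated groups her main comparison, with emulsion-only wild types confirming the challenge. If vaccinated knockouts also sicken, she should try sampling before illness begins, which measures establishment only, or pilot a smaller dose throughout.

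I recommend the staged start, with survival reported next to the final burdens.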